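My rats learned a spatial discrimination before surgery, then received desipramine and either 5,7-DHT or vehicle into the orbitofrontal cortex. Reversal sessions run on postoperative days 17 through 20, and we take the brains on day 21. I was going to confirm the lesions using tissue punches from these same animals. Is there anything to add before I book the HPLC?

Go ahead and book it. Separate verification animals become necessary when testing lasts for months, since orbitofrontal serotonin can regain sham levels about three months after a local infusion. You collect on day 21, a day after the last reversal, so these punches reflect the period you care about. Expect a successful lesion to leave roughly a fifth of normal serotonin, depending on your dose. Compare raw concentrations between the lesion and vehicle groups, and check selectivity by comparing noradrenaline, dopamine and neighboring cortex against the vehicle rats as well.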